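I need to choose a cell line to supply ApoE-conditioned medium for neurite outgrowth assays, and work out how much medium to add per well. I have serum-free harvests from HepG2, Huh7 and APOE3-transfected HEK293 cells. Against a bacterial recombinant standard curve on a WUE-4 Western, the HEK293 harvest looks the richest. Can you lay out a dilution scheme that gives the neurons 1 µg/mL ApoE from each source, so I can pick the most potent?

Your dilutions depend on concentrations that need rechecking. Sialic acid on ApoE weakens WUE-4 detection despite denaturation, and cell lines can attach different amounts of it. Your bacterial standard has none. You could therefore underestimate a heavily sialylated harvest, add too much, and mistake it for the most potent.

Remove two matching test samples from each harvest. Before adding loading buffer, incubate one with broad-specificity neuraminidase and one without enzyme, initially for 60 minutes at 37°C. Load them in neighboring lanes with your standards and a neuraminidase-only control. Look for the upper bands to shift down and for signal to plateau with more enzyme. Dilute anything that now exceeds the linear range.

Read each concentration from the total digested signal. Dividing that signal by its mock partner shows the bias for that harvest only. Then dose with the original, undigested medium, using harvest volume = final well volume × (1 µg/mL)/(corrected concentration in µg/mL).

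This effect is documented only in liver cell cultures, so cross-check your final choice by mass spectrometry of unglycosylated ApoE peptides.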